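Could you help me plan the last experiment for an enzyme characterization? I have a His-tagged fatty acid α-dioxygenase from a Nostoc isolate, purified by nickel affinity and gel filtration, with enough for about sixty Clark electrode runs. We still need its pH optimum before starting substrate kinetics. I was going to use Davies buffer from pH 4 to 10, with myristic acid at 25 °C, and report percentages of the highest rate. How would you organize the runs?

Use separate acetate, Tris and glycine buffers in place of Davies buffer, and compare them where their ranges meet. Davies buffer contains phosphate, which can strongly suppress these enzymes. Rates in the mixture could be around tenfold too low and vanish at some pH values, creating a sharp optimum that normalization cannot repair.

1. Make 0.2 M stocks, titrated at 25 °C, for use at 0.1 M. Per 100 mL, take 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, and 1.50 g glycine for pH 9–10. Adjust the first two with HCl and the last with NaOH.

2. Obtain a reference rate in Tris at pH 7 with 2 mM myristic acid and 1% (v/v) Triton X-100. Omitting the detergent will cost you substantial activity.

3. Record initial oxygen consumption in triplicate at each whole pH unit, including both Tris and glycine at 9. This takes 24 runs.

4. Read the chamber pH at the start and finish. Capacity is 2.3 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). Acetate at 6 and Tris at 7 provide only about 12 and 17 mM per pH unit, though that should cover the roughly 0.25 mM oxygen available. Both are poor at 6.5.

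5. Graph the buffers individually, without averaging a mismatch at pH 9. Interpret the acidic end cautiously, because myristic acid dissolves poorly there.

6. Spend the remaining enzyme confirming any narrow optimum in another buffer. Qualify that buffer by adding increasing amounts to the reference assay at fixed pH and ionic strength, and discard it if rates drop by more than replicates vary. Avoid PIPES, HEPES and MOPS initially, and do not assume MES or TAPS is safe.

The evidence comes from few homologues, so yours may differ. Davies buffer is acceptable if it reproduces the individual buffers' rates across the range.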